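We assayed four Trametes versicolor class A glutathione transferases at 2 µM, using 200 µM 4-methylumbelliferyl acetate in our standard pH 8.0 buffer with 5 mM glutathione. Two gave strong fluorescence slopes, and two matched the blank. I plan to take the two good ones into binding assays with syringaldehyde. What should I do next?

Retest all four without glutathione before dropping any. Fungal class A enzymes can cleave this ester slowly by themselves, and glutathione boosts some while suppressing others, so your two negatives may be usable.

Run hour-long reactions with and without glutathione, each against its own enzyme-free blank, since glutathione also cleaves the substrate. Score the conditions separately, and keep any enzyme that clearly beats its blank in either. Include a mock purification to check for host esterase. Then measure syringaldehyde binding as inhibition of the glutathione-free reaction, checking for quenching with product standards.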